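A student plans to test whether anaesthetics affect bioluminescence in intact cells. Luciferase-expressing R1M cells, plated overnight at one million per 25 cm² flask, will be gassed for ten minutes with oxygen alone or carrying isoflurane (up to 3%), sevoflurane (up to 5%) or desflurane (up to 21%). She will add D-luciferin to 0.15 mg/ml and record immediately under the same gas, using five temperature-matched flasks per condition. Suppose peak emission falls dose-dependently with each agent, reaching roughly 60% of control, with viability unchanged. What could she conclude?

I picture a cell that has attached overnight and now spends ten minutes under flowing oxygen. Anaesthetic dissolves through the shallow medium and enters its membranes and cytoplasm. Luciferin then arrives, and existing luciferase uses it with ATP and oxygen to make light. The same gas continues throughout, so the cell is still exposed when measured, and ten minutes is short for much change in the amount of enzyme.

Could the cell be short of oxygen because the vapour displaces it? Even 21% desflurane leaves about 79% oxygen, nearly four times the level in air and ample for this monolayer. Isoflurane and sevoflurane displace only 3% and 5%, yet give a similar 40% fall. I can't explain that pattern by oxygen dilution.

The cell also loses its incubator carbon dioxide, so bicarbonate-buffered medium would drift alkaline, which could alter luciferin entry and emission. But control cells undergo the same gassing at the same temperature. To mimic the result, the drift would have to grow substantially with the dose of each agent, and at comparable gas flows I see no reason it would. With viability unchanged, I am comparing living cells that differ essentially in anaesthetic exposure.

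I think she could conclude that all three anaesthetics acutely and dose-dependently reduce peak bioluminescence in intact R1M cells, by roughly 40% at the highest doses under these conditions, without killing them. Direct luciferase inhibition is a plausible explanation, since volatile anaesthetics are known to inhibit the firefly enzyme, although light output alone doesn't separate that from changes in ATP or luciferin uptake. Assigning the mechanism would take a cell-free assay with fixed ATP and luciferin, but her question of whether anaesthetics affect the signal in intact cells would be answered yes.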